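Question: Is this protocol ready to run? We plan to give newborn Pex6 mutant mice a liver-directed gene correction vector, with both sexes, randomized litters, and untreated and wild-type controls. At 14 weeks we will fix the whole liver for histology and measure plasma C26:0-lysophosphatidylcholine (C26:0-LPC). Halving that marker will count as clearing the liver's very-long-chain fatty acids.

Best answer: You are inferring an organ's entire store of a substance from one circulating form. Forms that share a building block can be made, exchanged and cleared by different routes, so emptying the store need not lower them all. Your plasma LPC could miss its target despite good hepatic clearance, and you would have no frozen liver with which to find out.

After liver correction in Pex1 mutant mice, C26:0-LPC stays high for months in both plasma and liver, although total hepatic C26:0 becomes nearly normal. Nobody knows why, and for Pex6 this is only a suspicion. To settle it, freeze part of every liver before fixing the rest. Measure editing, C26:0-LPC, total fatty acids after hydrolysis and C27 bile acid intermediates, and rewrite your success criterion around total hepatic C26:0.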